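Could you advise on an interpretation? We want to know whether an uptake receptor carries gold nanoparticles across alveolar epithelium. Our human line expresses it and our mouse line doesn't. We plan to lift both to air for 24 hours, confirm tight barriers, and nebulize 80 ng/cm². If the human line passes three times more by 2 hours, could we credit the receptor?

Your groups differ in more than the property you're testing, and other differences may feed the same number. When that happens, the group with more of the helpful extra appears to have more of the property. In choice experiments, people who cling to a formerly rewarding option score as keen explorers, because habit and exploration produce the same response.

For you, one such extra is a shallow surface liquid. After a day in air, one alveolar line can carry about 70 µm and another under 10 µm. Equal doses then start at unequal concentrations and distances from the cells. If your human line has the thinner layer, it would probably lead early even without the receptor. So no, that result wouldn't establish a role for it.

Set aside about ten inserts per line and collect their liquid, without rinsing, at exposure time. Depth in µm is 10 × volume (µL) / area (cm²), and anything under 10 µm should be reported as an upper bound. Add the depth your nebulizer deposits. At 2 and 24 hours, assay two apical rinses, cells and basal medium separately. Before attributing any lag to the cells, equalize the depths, recheck the barriers, and see whether it survives.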